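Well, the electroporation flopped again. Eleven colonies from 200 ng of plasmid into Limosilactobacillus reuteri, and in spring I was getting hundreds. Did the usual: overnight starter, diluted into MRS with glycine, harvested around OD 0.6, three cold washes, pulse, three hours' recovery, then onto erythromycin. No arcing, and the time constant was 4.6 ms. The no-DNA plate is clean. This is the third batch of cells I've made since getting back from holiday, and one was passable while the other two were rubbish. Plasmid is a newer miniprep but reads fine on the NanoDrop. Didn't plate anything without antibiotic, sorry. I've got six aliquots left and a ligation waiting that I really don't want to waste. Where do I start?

Start with the cells, since the variation between batches points there, and keep the ligation frozen.

1. Run the miniprep on a gel, because the NanoDrop counts RNA and degraded DNA too. Reprep if it's faint or smeared.
2. Pulse one aliquot with it and another with proven plasmid, ideally spring's. Plate dilutions without antibiotic before and after pulsing.
3. If only the proven plasmid works, replace the miniprep. Low counts before pulsing suggest glycine or freezing damage, while a drastic drop afterwards means checking voltage and recovery medium.
4. If both fail, restart from frozen stock with fresh glycine medium, wash buffer and erythromycin plates, and use the cells that day.

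Once the control gives hundreds again, desalt the ligation and use half, or propagate it in E. coli first if the vector allows.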